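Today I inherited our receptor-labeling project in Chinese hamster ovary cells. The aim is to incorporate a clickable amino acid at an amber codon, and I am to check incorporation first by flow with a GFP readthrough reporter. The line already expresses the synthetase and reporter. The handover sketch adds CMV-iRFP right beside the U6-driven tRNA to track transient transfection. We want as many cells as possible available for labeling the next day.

I should leave the tRNA plasmid free of Pol II cassettes and deliver iRFP separately. Sharing a molecule with a busy CMV promoter can weaken Pol III expression, in tandem or convergent arrangements alike, and might cost me most of my usable cells. Neither the iRFP count nor the glow of the remaining GFP cells would necessarily warn me.

I am extrapolating from sparse evidence in human cells. I will therefore transfect the sketched, split and tRNA-only versions at equal molar amounts, then choose by how many cells per hundred live ones become GFP-positive.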